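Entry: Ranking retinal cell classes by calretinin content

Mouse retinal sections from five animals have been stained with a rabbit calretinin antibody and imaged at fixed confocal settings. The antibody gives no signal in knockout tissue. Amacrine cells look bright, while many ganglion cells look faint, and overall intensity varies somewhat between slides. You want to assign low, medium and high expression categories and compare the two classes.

The usual first move is to normalize each slide and split the cells into thirds. That handles slide variation, but an antibody can label exactly the right cells and still misrank them. If its epitope is less accessible in ganglion cells, they will look faint in every mouse. The knockout control cannot reveal this.

Remedy: Co-stain with a calretinin antibody from another host, preferably against another epitope. Titrate both, check competition with single stains, and swap fluorophores. Using masks from an independent marker, measure background-subtracted means A and B. For clearly positive cells, calculate d = log2(A/median A) − log2(B/median B), using each field's medians. Compare d between classes, with mice as replicates. A one-unit gap means twofold disagreement.

Categorize cells separately with each antibody. Accept the class difference if both give the same direction and their disagreement is small beside it.

If they conflict: Do not average them or choose the brighter stain. Report labeling intensity with the named reagent until independent evidence, such as mass spectrometry of sorted cells, settles the order.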